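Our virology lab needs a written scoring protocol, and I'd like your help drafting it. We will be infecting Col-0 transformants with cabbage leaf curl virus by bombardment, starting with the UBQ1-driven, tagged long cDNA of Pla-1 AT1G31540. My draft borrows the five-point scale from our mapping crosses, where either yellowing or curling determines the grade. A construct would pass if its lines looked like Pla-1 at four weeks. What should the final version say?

Replace both the shared grade and the pass rule. Your first construct suppresses much of the yellowing and reduces viral DNA around tenfold or more for two weeks, with little effect on curling. Your draft could fail it on curling alone. Recording the symptoms individually is a workable remedy, although the two scoring methods have not been tested head to head.

I would write the protocol this way.

1. Raise about ten plants per independent line at 20°C under 8-hour days, with infected empty-vector controls and mocks of each line.

2. Enter yellowing and curling in different columns as absent (1), very mild (2), established in at least two leaves (3), more widespread (4), or severe almost throughout (5).

3. Read plants on days 10, 14 and 28, since protection against yellowing declines by the last date. Apply a Mann–Whitney test against controls to each column.

4. Quantify viral DNA in young leaves and apices on days 8 and 14 by qPCR against plasmid standards. Report control load divided by line load.

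5. Pass a construct when independent lines show reduced virus and a reduction in either symptom, whether or not they resemble Pla-1.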